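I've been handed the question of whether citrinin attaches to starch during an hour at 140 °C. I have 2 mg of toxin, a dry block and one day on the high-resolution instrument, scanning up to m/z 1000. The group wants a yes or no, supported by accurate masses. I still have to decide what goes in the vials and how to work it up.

The product I care about would be far too big for my scan range, so I must shrink the carbohydrate either before heating or afterwards. Shrinking it beforehand changes the reaction being tested, and then a "no" might apply only to the miniature version.

Methyl glucoside would be the conventional miniature. Yet citrinin heated with it dwindles without leaving more than traces of identifiable conjugates. No one has explained this, so I can't design around it. I'd spend scarce toxin on a false "no", and the amount lost would tell me nothing about attachment.

That means heating starch and cutting it up afterwards. I'll dry 200 µg citrinin onto each of three 100 mg portions, with starch-only and toxin-only controls. After heating, each gets 2 mL water and 100 µL heat-stable α-amylase for 30 minutes at 95 °C. I won't rely on the intact ester, whose signal is tiny. My answer will rest on conjugates missing both water and CO₂, m/z 369.154 and 531.207, matched within 5 ppm, more than twice the starch blank, and absent from citrinin heated alone.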